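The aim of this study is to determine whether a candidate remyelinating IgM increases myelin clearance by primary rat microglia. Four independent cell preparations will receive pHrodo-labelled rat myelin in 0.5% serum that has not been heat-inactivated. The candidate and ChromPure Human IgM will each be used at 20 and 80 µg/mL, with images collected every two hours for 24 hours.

The primary comparison will be candidate against vehicle. In this system the control IgM can remove part of the basal signal, so using it as the sole reference could overstate an increase or suggest one where none exists. Each plate will therefore carry buffer-matched vehicle (V), control (C) and candidate (T) wells, all containing microglia and myelin.

The outcome will be the area under the background-subtracted fluorescence curve, averaged over replicate wells. We will form T/V, T/C and C/V within each preparation at each dose. The four log ratios will supply a mean and a 95% t interval, which will be exponentiated for reporting.

T/C will address specificity. C/V will show how much of that contrast comes from the control, since T/C = (T/V)/(C/V).

We will conclude that a dose stimulates uptake specifically when the lower limits for both T/V and T/C exceed 1. A dose that passes on T/C alone will be reported as not having demonstrated increased uptake.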